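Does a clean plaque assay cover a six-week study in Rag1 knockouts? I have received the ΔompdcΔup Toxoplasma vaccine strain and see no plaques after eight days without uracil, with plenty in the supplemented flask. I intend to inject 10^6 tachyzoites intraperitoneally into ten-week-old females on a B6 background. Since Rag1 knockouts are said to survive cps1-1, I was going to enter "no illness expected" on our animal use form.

Checking plaques and citing a related strain is customary, but it overlooks slow growth on trace uracil. ΔompdcΔup begins replicating near 1 µM, against roughly 30 µM for cps1-1. Expect your dose to be lethal in two to three weeks, even without revertants.

Measure both strains' thresholds together. Infect fibroblasts with filtered, twice-washed parasites for one uracil-free hour at a multiplicity of 0.1. Rinse, and supply duplicates with zero or 0.25 to 512 µM uracil in twofold increments. Average the parasites in 50 random vacuoles per culture at 32 hours, on three separate occasions. If counts rise at low micromolar concentrations or far below the cps1-1 threshold, use cps1-1.

The animal evidence is sparse, host uracil is an unproven cause, and no safe cutoff exists. Run a pilot of at least four weeks with wild-type controls and humane endpoints. Follow burden through day 12, retest recovered parasites for uracil dependence, and measure serum IFN-γ, IL-12 and IL-10. If you must use ΔompdcΔup, declare the expected illness and end sampling around day 12.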